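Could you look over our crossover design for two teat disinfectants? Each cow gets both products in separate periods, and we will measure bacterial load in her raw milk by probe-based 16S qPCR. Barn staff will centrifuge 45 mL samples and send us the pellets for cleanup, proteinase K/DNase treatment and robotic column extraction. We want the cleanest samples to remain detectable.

Have the barn staff mix each sample with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE before spinning (13,000 × g, 20 minutes, 4 °C). Otherwise you will receive clotted casein pellets, and a brief EDTA cleanup, however adequate on paper, is likely to leave you with three- to fourfold less signal. That estimate is thinly supported, so pilot both orders on replicate splits of one milking. Use the same order in both periods, since a change would distort every cow's comparison.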